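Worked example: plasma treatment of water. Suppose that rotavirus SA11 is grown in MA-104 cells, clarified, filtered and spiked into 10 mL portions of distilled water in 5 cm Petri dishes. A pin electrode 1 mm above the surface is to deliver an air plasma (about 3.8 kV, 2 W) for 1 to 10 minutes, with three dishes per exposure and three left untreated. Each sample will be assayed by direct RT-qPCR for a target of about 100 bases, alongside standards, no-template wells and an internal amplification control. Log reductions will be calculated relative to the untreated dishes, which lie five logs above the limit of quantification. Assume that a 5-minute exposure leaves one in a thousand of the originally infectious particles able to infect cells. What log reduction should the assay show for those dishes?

Survival of one infectious particle in a thousand is a 3-log loss of infectivity. RT-qPCR, however, was developed to count nucleic acid. It tracks infectivity only when each lost infectious particle also takes its target sequence out of the sample, as in physical removal. Here the inactivated particles stay in the dish.

Plasma oxidants can disable rotavirus by damaging the outer proteins VP4 and VP7, leaving amplifiable double-stranded RNA inside the layered capsid. Plasma can also attack RNA, but the target covers only about 0.5% of a genome of roughly 18,500 base pairs. Even if all inactivation came from random, singly lethal genome lesions, a 3-log loss would require about seven per genome. That is roughly 0.04 per target, leaving about 96% of targets intact, a reduction near 0.02 log.

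To show 3 logs, the targets would need nearly two hundred times that damage. Additional oxidation of disrupted particles and free RNA could lower the signal further, but nothing ties that loss to infectivity. The standards and internal control can all pass, since the assay is correctly counting the RNA that remains, and the five-log range does not help.

The assay should therefore show far less than 3 logs, most likely between zero and about 1 log, although the exact value cannot be calculated from the information given. Measuring the true reduction requires a plaque, fluorescent-focus or TCID50 assay on MA-104 cells, with residual oxidants quenched at sampling. The RT-qPCR result should be reported only as loss of genome target.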